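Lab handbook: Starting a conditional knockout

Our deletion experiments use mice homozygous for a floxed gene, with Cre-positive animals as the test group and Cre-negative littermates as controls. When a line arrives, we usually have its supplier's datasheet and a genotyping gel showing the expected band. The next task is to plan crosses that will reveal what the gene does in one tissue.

That band arises whenever the insertion is present, even if it disables the gene. The floxed Atf4 allele MGI:4360510 is reportedly null without Cre because its cassette disrupts the first splice donor. Evidence is limited to one colony. Before breeding cohorts, check your stock.

1. Sequence the insertion junctions, because genotyping can miss damaged splice sites.
2. Induce the protein, because low resting levels hide deficiencies.
3. Compare protein in Cre-negative homozygotes and true wild-type littermates, because already deficient controls mask deletion effects.
4. Replace a null allele, because it cannot give tissue-specific answers.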